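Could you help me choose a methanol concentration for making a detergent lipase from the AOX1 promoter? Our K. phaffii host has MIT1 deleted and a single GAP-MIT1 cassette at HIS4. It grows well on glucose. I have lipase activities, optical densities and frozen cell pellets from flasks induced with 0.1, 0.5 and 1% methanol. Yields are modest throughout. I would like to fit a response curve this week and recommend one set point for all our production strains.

Hold off on the fit, because this host probably runs short of Mit1. Methanol normally raises MIT1 expression steeply, and one GAP cassette cannot keep up. Expect weak AOX1 promoter activity, sluggish growth and a concentration curve that may not transfer to your other strains.

1. Keeping the lipase cassette constant, prepare hosts with one, two and possibly three confirmed GAP-MIT1 copies, plus a control complemented under the MIT1 promoter.
2. Quantify MIT1, AOX1, DAS and FLD1 RNA before induction and every hour for four hours. Normalize to ACT1 and calibrate everything to the control on glucose. Do not trust a first-hour lead.
3. Follow growth for several days, assaying supernatants with Nash reagent. Lingering formaldehyde suggests that production and consumption are out of balance.
4. Identify the smallest copy number that grows and clears formaldehyde like the control.
5. Compare transcripts after two to three hours at 0, 0.01, 0.1 and 1% methanol.

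A second copy can repair growth while leaving the concentration response abnormal. Since you want to tune expression through methanol, use the native-promoter host, repeat the lipase measurements, and fit those.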